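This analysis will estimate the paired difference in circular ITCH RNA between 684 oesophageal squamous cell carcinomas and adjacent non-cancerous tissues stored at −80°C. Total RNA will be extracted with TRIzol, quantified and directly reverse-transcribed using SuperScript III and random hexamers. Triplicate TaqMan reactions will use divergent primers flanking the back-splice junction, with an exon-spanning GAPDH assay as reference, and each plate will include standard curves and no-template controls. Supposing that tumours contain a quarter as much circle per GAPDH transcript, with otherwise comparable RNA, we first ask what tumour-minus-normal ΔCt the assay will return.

Within each tissue, ΔCt is the circle's Ct minus the GAPDH Ct. Random hexamers can prime a circle despite its lack of a poly(A) tail, and divergent primers select the back-splice junction, so the assay should track circle per GAPDH transcript.

Without RNase R treatment, linear ITCH remains in the sample, but it normally cannot give a product with outward-facing primers. Template switching could create false junctions, yet these would have to approach the abundance of the true junction to compress a fourfold difference appreciably. That is unlikely for a rare event that must recreate a particular splice.

Reverse transcriptase can also travel around a circle repeatedly, producing several junction copies per molecule. This could inflate absolute counts, but the same circle in comparable RNA should be inflated by a similar factor in both tissues, which cancels in the paired difference.

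The tumour-minus-normal ΔCt should therefore be about +2 cycles, since a quarter as much template needs two extra doublings. If the standard curves show 90% efficiency, the value would be about +2.2. The positive sign means less circular ITCH relative to GAPDH in tumours, with a relative level of 0.25.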